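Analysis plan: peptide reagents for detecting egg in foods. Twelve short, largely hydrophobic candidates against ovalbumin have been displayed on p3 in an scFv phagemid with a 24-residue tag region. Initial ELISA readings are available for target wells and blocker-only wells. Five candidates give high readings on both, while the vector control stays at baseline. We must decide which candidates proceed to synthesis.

No candidate will be excluded on its initial target-to-blank ratio. Hydrophobic peptides can acquire background in combination with a long tagged linker, and a baseline vector control shows only that the vector alone is clean.

**Primary comparison.** Each of the five will be rebuilt with three alanines between peptide and p3, without the tags or amber codon. Original and rebuilt phage will be adjusted to equal virion concentrations and serially diluted on both well types, with anti-phage detection. Each vector will have a peptide-free control. We will plot target and blank curves separately, since subtraction would hide which changed.

**Decision rules.** Candidates that lose background and retain ovalbumin binding will advance. Those with persistent background will be examined for plastic or blocker binding. Longer spacers will be tried only where target binding is lost.

**Confirmation and limits.** Advancing candidates, including initially clean binders, will be checked as synthetic peptides on the final assay support, where rankings may change. The short spacer has little supporting evidence, and improvement will not identify which deleted feature was responsible.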